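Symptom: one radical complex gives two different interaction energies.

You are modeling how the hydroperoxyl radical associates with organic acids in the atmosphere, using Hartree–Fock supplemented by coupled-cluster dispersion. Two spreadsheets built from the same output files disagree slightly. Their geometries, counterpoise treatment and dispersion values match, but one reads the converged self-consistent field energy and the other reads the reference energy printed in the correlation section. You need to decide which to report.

Two values appear because open-shell HFLD converges an unrestricted Hartree–Fock (UHF) solution, then builds quasi-restricted orbitals (QROs) with their own energy. Only dispersion needs that second determinant. Report E_UHF(complex) − ΣE_UHF(fragments), counterpoise corrected, plus the QRO dispersion. Spin purity alone buys no accuracy: restricted references roughly tie with UHF for small radicals and do worse for hydrated aromatic radical cations. Bad experience with UHF-based MP2 is no reason to switch. Consider restricted totals only when ⟨S²⟩ for the radical or complex is far above 0.75, with an excess of 0.2 as a loose guide.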